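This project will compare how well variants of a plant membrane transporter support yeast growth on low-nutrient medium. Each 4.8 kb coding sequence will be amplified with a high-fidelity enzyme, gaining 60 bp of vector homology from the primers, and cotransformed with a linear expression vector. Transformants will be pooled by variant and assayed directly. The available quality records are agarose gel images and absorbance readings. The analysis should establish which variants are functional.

The inserts are long, and all their homology lies in terminal bases whose absence a gel would miss. Vector that closes without insert could then mimic an inactive variant. Before transformation, we will therefore re-amplify each purified, diluted insert using 20-nucleotide primers at its very tips, since tailed primers would recreate lost ends. Water and an assembled construct will serve as controls. Inserts that fail while the construct amplifies will be remade with another polymerase, accepting somewhat lower fidelity, and retested. Because this check has limited validation, junction PCR on sampled colonies will confirm assembly.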